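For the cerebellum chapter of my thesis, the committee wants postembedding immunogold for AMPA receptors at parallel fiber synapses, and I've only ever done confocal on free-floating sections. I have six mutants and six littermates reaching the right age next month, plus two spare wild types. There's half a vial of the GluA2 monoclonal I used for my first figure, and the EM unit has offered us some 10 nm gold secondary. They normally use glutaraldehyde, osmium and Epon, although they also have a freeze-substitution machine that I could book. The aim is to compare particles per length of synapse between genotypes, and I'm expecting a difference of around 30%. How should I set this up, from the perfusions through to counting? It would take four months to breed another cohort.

Book the freeze-substitution machine and use Lowicryl HM20 without osmium, because routine osmium and Epon usually destroy AMPA receptor labeling. Pilot on your spare wild types now, since your monoclonal may fail on resin.

1. Perfuse with 4% formaldehyde and 0.1% glutaraldehyde in 0.1 M phosphate buffer, trying 0.5% glutaraldehyde in the second spare. Postfix for two hours.
2. Cut 300 µm slices from one lobule, cryoprotect stepwise to 30% glycerol and plunge freeze.
3. Substitute in methanol with 0.5% uranyl acetate at −90 °C, then embed and UV polymerize at −45 °C.
4. Collect 70 nm sections on nickel grids. Block with 2% albumin, try primary at 5, 10 and 20 µg/ml overnight, then species-matched gold at 1:20. Include a no-primary control.
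5. Look for several particles per synapse with nearly clean mitochondria. Otherwise, try other GluA2 clones on the same blocks, since failure can be specific to one clone, or a GluA2/3 or pan-AMPA antibody proven for postembedding. Secure enough for the whole study.
6. Process littermate pairs together. Sample about 50 to 100 synapses per mouse systematically and blind, including unlabeled ones. Count gold within 30 nm of the postsynaptic membrane, divide by PSD length and compare animal means.

Six per group gives about 80% power if variation between animals is around 17%. If staining isn't ready, perfuse and embed at the right age anyway, because blocks keep for years.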